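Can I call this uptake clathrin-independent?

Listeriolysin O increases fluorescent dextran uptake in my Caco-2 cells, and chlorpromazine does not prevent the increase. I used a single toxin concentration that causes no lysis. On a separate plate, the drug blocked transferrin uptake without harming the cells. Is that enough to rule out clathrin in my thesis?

Best answer: Not yet. Two separately tolerated agents can injure cells together, and that injury may hide inhibition. Evidence comes only from pneumolysin in glia, so check your system. Run vehicle, drug, toxin and both, counting the propidium iodide-positive fraction during uptake. Repeat at several lower toxin doses. Interpret only doses where uptake is still stimulated, fewer than about 5% of cells stain, and the drug adds no damage. If inhibition fails only where damage climbs, those doses cannot identify the route. Meanwhile, write only that chlorpromazine did not reduce uptake at your concentration.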